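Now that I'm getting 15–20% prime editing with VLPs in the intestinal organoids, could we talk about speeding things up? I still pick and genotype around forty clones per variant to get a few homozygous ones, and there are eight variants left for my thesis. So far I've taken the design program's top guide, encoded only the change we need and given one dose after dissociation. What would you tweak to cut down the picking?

I'd first redesign the template to include silent changes, then add a second dose. If alleles edit independently, 15–20% editing gives only 2–4% homozygous clones, whereas 50% gives about 25%, so a dozen picks would yield around three.

In order, I would try these:

- Add two or three silent substitutions close to your variant, since clustered mismatches can escape mismatch repair. Where possible, have one destroy the PAM to prevent renicking. Avoid splice regions, check splicing predictions and plan a silent-only control for variants with a phenotype.
- Give a second dose at the next dissociation, about a week later. Use single cells or tiny clusters with 10 µM Y-27632, and expose them to particles before embedding, because matrix limits access.
- Check whether the program or vector adds a 5′ G to make a 21-nucleotide spacer. This can lower VLP editing, probably in part by weakening guide loading. If so, use the native 20-mer, and ideally also try replacing its first base with G. The gain varies by target, so compare them with the original as VLPs.
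- Compare four to six epegRNAs per variant, since the top prediction often isn't the winner. Favour nicks near the edit and try primer binding sites of about 10 and 13 nucleotides. HEK293T transfection can eliminate duds, but rank the finalists as VLPs in organoids, because HEK293T cells have weak mismatch repair.
- For stubborn variants, add a nicking guide, ideally a PE3b design that recognises only the edited sequence. Ordinary PE3 is the fallback, with more indels.

Sequence each bulk pool before picking and let that set the workload. At 50%, pick about twelve clones, and at 40%, about twenty. Below 30%, I'd dose again. If you only recover heterozygotes, re-treat one, since it has just one allele left to convert.

Pilot this on two variants, comparing old and new designs with one or two doses, while you clone guides for the other six. Freeze the pools, genotype a fragment of each clone at its first split and expand only the winners. Keep two or three independent clones per variant, and confirm apparent homozygotes with a nearby heterozygous SNP or copy number assay, since a deleted allele can look like success.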